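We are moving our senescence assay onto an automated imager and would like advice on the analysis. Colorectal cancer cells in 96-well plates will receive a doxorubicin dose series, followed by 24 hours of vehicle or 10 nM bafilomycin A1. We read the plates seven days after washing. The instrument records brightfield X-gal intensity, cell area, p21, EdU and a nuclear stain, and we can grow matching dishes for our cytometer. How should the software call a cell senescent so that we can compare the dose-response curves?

Most people would build a rule requiring a cell to be X-gal-positive, large and p21-positive. That seems cautious, but one failed condition rejects the cell. A day of bafilomycin can almost abolish SA-β-gal staining a week later, probably through lasting lysosomal disruption, while enlargement and p21 persist. Your software would draw a flattened curve that looks like clearance. Leave X-gal out of the rule and proceed as follows.

1. Prepare plates and matching dishes for three times: before bafilomycin, at washout and at the endpoint. Include untreated cells, and count cells each time.
2. Give the imaging wells EdU for 24 hours before fixation. Call a cell senescent if it is EdU-negative and above the untreated 95th percentile for both area and p21. Plot the fraction and the number per well against dose.
3. Harvest adherent cells from the dishes, fix in 70% ethanol, and stain with propidium iodide and RNase. Collect at least 10,000 events on a logarithmic DNA axis, removing doublets but keeping giant cells.
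4. Align the histograms on the untreated 2C peak and use identical 2C, 4C, 8C and 16C gates. Divide cells above 4C by intact singlets, then multiply by the dish count. Report both values, because slower diploid regrowth can raise the fraction alone.
5. Measure secreted IL-8 and VEGF per cell. Measure death too, since it can accompany raised IL-8.
6. Export X-gal separately. It should broadly follow your score after doxorubicin alone. A collapse confined to this channel after bafilomycin suggests interference.

Neither LysoTracker nor side scatter is a safe check, as both can rise while the stain is absent.

This behavior is known mainly from one line at one dose, so validate the classifier across your series. Favor imaging wherever polyploidy is scarce, because the DNA score misses arrest at 2C or 4C. Follow spare wells for regrowth before calling the arrest permanent.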